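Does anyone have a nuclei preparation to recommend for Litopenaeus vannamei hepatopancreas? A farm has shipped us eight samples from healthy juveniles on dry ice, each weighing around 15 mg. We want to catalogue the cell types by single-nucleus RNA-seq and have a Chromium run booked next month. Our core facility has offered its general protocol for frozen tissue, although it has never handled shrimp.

General protocols often call for mincing in roughly 0.03% Tween-20 for five to ten minutes, which is too harsh here. Your tissue will liberate its nuclei on thawing in buffer, and detergent can then degrade them beyond use, even with inhibitors present. Use none, and do not pause for lysis.

Chill a solution of 75 mM NaCl, 11 mM MgCl₂, 0.5 mM CaCl₂ and 5 mM Tris-HCl, pH 7.5. Supplement one portion with 0.01% BSA for mincing and another with 40 U/mL RNase inhibitor for washing.

Let a sample thaw in 1 mL of mincing solution as you chop it for 60 seconds on ice. Triturate with a P1000 and then a P200, for 30 seconds apiece. Clear the debris through 40 µm and 20 µm strainers in that order, chasing with 1 mL of mincing solution. Add 3 mL of wash, pellet (500 g, five minutes, 4°C), and resuspend in 300 µL of wash.

These settings are not proven optima, so check a stained trial preparation for unbroken nuclei ahead of your booking.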